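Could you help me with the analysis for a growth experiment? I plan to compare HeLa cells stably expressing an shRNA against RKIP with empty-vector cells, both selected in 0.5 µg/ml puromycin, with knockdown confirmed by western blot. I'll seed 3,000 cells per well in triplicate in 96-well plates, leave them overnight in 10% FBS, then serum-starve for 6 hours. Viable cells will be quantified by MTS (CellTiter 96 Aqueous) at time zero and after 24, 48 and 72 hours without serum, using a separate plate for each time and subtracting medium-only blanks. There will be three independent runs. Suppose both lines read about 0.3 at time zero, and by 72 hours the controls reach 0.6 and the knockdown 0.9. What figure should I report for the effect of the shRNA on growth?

Let's start with the arithmetic, taking the readings as blank-subtracted. The controls rise from 0.3 to 0.6, or twofold, and the knockdown rises from 0.3 to 0.9, or threefold. Now imagine that we report this as extra growth and turn out to be wrong, despite a clean western and good blanks. The step those checks cannot see is the conversion of formazan into cell number, because MTS measures reducing activity and RKIP influences signalling that could alter metabolism.

How large would that effect have to be? To explain the whole gap, each knockdown cell would need to reduce 50% more MTS than a control cell at 72 hours. Yet we seeded equal numbers and got equal signals at time zero, when the knockdown was long established and the cells had already spent six hours without serum. That argues against a built-in difference per cell, and dividing by each line's starting value would cancel a constant one anyway. We would need a large difference that appears only later in starvation. That is possible, but nothing here points to it, and more viable cells is the simpler explanation. Readings of 0.3 to 0.9 are also within the usual linear range.

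We should keep in mind that, without serum, cell number reflects both division and death. Better survival could contribute to the gap, so the quantity we have measured is net growth.

We can therefore report that the shRNA line showed 1.5 times the expansion of the control over 72 hours without serum, threefold versus twofold, or a 50% higher viable-cell signal by MTS. We calculate that ratio of fold changes within each run, then give the mean and spread of the three runs alongside the time course. If we want a rate, it corresponds to about 1.6 net doublings versus 1.0.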